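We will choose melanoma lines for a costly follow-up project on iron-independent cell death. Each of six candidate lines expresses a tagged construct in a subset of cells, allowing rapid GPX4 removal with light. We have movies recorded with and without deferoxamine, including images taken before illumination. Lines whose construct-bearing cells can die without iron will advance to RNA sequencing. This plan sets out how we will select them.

No line will advance on the existing movies alone. Deferoxamine has poor access to the cell interior, so acutely triggered cells can die in its presence even when they need iron. Pretreating for hours is no dependable remedy. We could end up sequencing ordinary ferroptosis.

Each line will be retested with 100 µM 2,2′-bipyridyl, a permeable chelator, applied about 30 minutes before light and maintained thereafter. We will first establish tolerance in darkness. Construct-bearing cells will be identified in advance and scored apart from neighbors, whose survival may reflect only blocked spread. The deciding measure is the area under the construct-bearing cells' death curve relative to 0.1% DMSO.

Lines rescued by both bipyridyl and pretreatment with 5 µM ferrostatin-1, tested separately, will be classed as ferroptotic and excluded, provided GPX4 removal is intact. Lines rescued by neither will remain candidates once a degron-free control excludes light damage. Discordant lines will be investigated further.

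Support for this chelator difference is slim and reports conflict, so we will check it with parallel 100 µM deferoxamine wells in every line.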